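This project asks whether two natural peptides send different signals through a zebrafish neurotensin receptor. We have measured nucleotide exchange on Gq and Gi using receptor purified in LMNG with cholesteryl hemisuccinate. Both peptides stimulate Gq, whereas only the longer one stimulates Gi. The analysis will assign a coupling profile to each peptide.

No profile will be assigned until the comparison has been repeated in lipid, because detergent can remove a single response while sparing the rest. Further detergent replicates would share that weakness.

We will transfer the same receptor batch into bicelles and assay both G proteins with vehicle or saturating peptide. Dunnett's test will compare each response with vehicle in the matching environment. Recovery of Gi activation by the shorter peptide will be reported as an environment-dependent loss. Continued absence in both bicelles and cells will count as support for ligand-directed selectivity.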